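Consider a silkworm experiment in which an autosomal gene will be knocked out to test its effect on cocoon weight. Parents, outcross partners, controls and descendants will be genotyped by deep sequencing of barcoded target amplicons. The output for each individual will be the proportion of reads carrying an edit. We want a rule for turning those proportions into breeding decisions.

Let a non-mosaic animal have w amplifiable unedited copies and e edited copies. With equal amplification, its edited read fraction is f = e/(e + w).

A chromosome lacking the primer sites enters neither term. Thus f = 0 for both wild-type/wild-type and wild-type/deletion, and f = 1 for both edit/edit and edit/deletion. Two deletions give an apparently failed library. Deeper sequencing cannot recover the total, e + w.

Such a null deletion exists at period in one nominally wild-type cricket colony, so it is worth checking for an equivalent in silkworms.

Two target alleles in an uninjected animal establish that both chromosomes amplified. For unedited animals, two parents with verified sequence and copy number across the gene also suffice. Otherwise, measure the total by replicate qPCR.

Because product ideally doubles each cycle, halving the template costs one cycle. Define ΔCq = Cq(target) − Cq(single-copy autosomal reference). Using an uninjected two-allele calibrator:

R = 2^−[ΔCq(sample) − ΔCq(calibrator)] ≈ (e + w)/2.

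Real accuracy here is unestablished, so validate efficiencies and repeatability locally. Repeat intermediate values, and confirm those near 0.5 or zero at another exon. Select founders' parents, partners and controls with R near 1, and require the same before calling an edit homozygous.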